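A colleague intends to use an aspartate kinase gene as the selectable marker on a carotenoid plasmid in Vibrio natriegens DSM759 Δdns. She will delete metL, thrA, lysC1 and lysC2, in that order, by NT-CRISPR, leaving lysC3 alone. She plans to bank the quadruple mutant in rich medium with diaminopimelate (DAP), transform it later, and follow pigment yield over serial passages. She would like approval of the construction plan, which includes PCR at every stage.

The plan should not depend on banking that intermediate. Deleting lysC2 removes her last active kinase, since lysC3 is no backup. In this background, that final step yields no mutants on 0.25 g/L DAP, even with lysine, threonine, methionine and ectoine. The reason hasn't been identified, and the evidence is limited enough to merit a direct check. Her first three deletions can't provide one, because cells retaining lysC2 need no DAP.

She should introduce the kinase plasmid at the triple-mutant stage, making sure it contains neither the guide target nor the homology arms. Alongside it, she should prepare an empty-vector strain fed DAP, lysine, threonine and methionine. She should then target lysC2 in both and score the chromosome by PCR.

DAP-dependent mutants from the fed strain would allow banking as proposed. If mutants arise only with the kinase plasmid, she should use those. If none arise, she should check editing and expression, as complementing first is conventional but not yet demonstrated here. I recommend approval with this change.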